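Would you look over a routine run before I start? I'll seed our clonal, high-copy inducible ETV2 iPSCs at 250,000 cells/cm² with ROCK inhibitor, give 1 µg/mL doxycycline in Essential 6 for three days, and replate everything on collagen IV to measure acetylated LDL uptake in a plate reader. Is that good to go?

You're treating the medium as a neutral backdrop to a forced change of fate. Cells respond to its ingredients as well as to the transgene, so removing the signals that keep them pluripotent doesn't guarantee conversion. Essential 6 still supplies insulin. If that leaves unconverted cells in your wells, the averaged signal will understate your endothelial cells' uptake.

For reasons not understood, ETV2 conversion can range from about 30% to over 90% with the base medium, and insulin alone can reduce it. That makes Essential 6 a suspect, though findings vary among labs. First run it beside plain DMEM/F12, at your planned density and dose, and count CD31+CD144+ cells on day 3. Choose by purity, even if the unsupplemented wells thin out. You can make up the numbers after replating, in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.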